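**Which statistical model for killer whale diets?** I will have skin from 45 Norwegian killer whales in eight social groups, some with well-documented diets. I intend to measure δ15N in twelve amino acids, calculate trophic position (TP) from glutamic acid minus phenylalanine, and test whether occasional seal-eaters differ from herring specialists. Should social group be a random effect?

**Best answer:** Look first at your response variable, which reduces a whole profile to one signal minus a supposedly fixed reference. If a reference moves along with the signal, subtracting it removes part of the effect, and no model can restore that.

Phenylalanine is your reference, and in these whales it appears to rise with mammal-eating. Your TPs will come out about two levels low, and occasional seal-eaters may look just like everyone else. You could report identical diets where they differ.

Keep the random effect, but change the response to TP = 1 + (Pro − Phe − 3.1)/4.5, which uses proline and gives believable estimates in this population's skin. Agreement varies between labs and species can be misordered, so verify it against your documented diets and stay within one population and tissue.

Even that TP can miss occasional seal meals, as can threonine. For your actual question, cluster the untransformed values of alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine, using Euclidean distance and complete linkage. Label the clusters from known feeders, expecting roughly a quarter to be misplaced.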